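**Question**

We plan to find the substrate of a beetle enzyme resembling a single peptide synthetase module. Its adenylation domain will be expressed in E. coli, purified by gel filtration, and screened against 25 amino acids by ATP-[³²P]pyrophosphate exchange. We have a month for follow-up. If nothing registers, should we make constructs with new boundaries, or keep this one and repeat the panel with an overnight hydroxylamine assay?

**Best answer**

Ask what has to happen between the activity and the signal. When a separate step lies between them, its failure is indistinguishable from inactivity, and real positives go uncounted. Infected plants can escape a virus survey this way: small RNA sequencing depends on the host chopping up viral RNA, and may miss infections where that response is feeble.

In exchange, the separate step is the conversion of adenylate back into ATP. Among fungal synthetases, a working domain can give no counts at all, probably because it barely performs that conversion. I can only suspect the same of a beetle enzyme, but if so, you could spend your month making well-folded constructs that are equally silent.

Take the hydroxylamine route first, because trapping needs only adenylate formation. Try 10 µM enzyme with 5 mM amino acid, 10 mM ATP, 15 mM MgCl₂ and 150 mM hydroxylamine, at pH 8 and 30 °C for 16 hours. With acidic ferric chloride added, a true substrate should absorb more at 540 nm than controls without enzyme or amino acid. If none does, reconsider boundaries and panel. Confirm a hit by intact mass with the primed carrier domain present, limiting amino acid and ATP to about two equivalents, since repeated loading can hide the one-residue shift.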